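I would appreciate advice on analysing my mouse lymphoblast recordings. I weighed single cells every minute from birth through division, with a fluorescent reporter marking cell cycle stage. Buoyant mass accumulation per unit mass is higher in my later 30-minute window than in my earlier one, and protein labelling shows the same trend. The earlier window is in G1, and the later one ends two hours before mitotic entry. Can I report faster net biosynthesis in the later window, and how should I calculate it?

Yes, you can. Mass slopes can overstate biosynthesis just after mitotic entry, when cells swell and may take up solutes. Both of your windows close well before that begins, so mitotic swelling cannot contribute and you do not need a run with a swelling inhibitor. Fit a straight line in each window, divide the slope by the window's mean mass, and take the later-to-earlier ratio for each cell. Report the mean ratio with a confidence interval as the change in net biomass production, with your protein labelling as support.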